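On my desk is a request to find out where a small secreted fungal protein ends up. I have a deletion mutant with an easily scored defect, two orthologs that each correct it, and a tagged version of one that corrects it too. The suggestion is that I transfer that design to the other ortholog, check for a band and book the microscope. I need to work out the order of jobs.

What would the band tell me? It would show that the protein is made. A good picture would show that it gets somewhere sensible. I could have both with a dead protein, since an inactive fusion can reach the same compartment as the native one.

The working ortholog doesn't settle things either. A tag can spare one ortholog and inactivate another from exactly the same position. The evidence comes from one pair of secreted fungal proteins, so I'll regard my protein's tolerance as unknown and leave time for a construct that does nothing.

That makes rescue the main job. I'll build the fusion and its untagged partner with the same signal peptide and regulatory sequences, in the same mutant host. Then I'll score about three independent fusion lines together with the untagged complement, the empty-vector mutant and the wild type. I want the fusion lines to look like the untagged complement.

If they look like the mutant, I'll compare the two proteins in culture supernatant. Very little fusion means that I have expression to sort out. With a normal amount, my first attempt will be another tag, position or ortholog. I needn't abandon the site after one tag, but each redesign goes back through the same assay.

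For the pictures, the functional tagged ortholog is an acceptable surrogate. I'll image it with an untagged control, then fractionate and blot it alongside untagged native protein, including compartment markers. The antibody only has to recognize denatured protein for that.

Could a rescuing fusion be shedding its tag, so that I watch inactive molecules while untagged ones do the work? That is one possible explanation for apparent tolerance, and the comparison with native protein is useful either way. Agreement will let me claim a compartment, though not puncta.

I'll order both constructs now, run the rescue assay next, and reserve microscope time for whichever fusion passes.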